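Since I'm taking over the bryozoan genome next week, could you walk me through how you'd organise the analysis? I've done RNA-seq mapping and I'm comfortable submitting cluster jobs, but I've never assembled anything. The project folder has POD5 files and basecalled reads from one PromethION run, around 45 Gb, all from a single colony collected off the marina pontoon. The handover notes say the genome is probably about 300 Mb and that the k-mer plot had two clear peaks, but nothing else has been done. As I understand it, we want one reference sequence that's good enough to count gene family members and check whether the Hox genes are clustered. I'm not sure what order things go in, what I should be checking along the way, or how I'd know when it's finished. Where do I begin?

Begin by backing up the POD5s and checking reads with NanoPlot and GenomeScope. You have roughly 150x, and two peaks usually mean a heterozygous diploid, so your main risk is counting alleles as extra genes.

Assuming R10.4.1 chemistry, use Dorado sup basecalls, keep the longest 80x, and assemble with hifiasm --ont (use Flye for R9). Remove contaminants with BlobToolKit, since colonies carry plenty, then leftover haplotypes with purge_dups. Run BUSCO after each step. If duplicates and breaks persist, it may help to drop the redundant haplotype's reads from the full set and reassemble with Flye. Repeat until purge_dups flags no haplotype copies, keeping the round that best meets the targets below.

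You're finished assembling at roughly 300 Mb, with megabase contigs, one main depth peak from unfiltered reads, and BUSCO around 90% complete and under 5% duplicated.

Then mask repeats with RepeatModeler and RepeatMasker, and annotate with BRAKER3 using RNA-seq and proteins. Find Hox genes directly with miniprot, remembering that a contig break doesn't prove a broken cluster.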